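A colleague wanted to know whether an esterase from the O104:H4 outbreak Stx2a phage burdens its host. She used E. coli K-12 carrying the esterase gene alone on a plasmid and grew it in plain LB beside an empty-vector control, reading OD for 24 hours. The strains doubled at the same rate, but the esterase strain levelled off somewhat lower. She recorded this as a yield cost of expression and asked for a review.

Her reading is sound. Low yield would need a second look in K-12 carrying the whole outbreak prophage or a close relative. Such lysogens can grow normally in plain LB and then lose most of their OD early in stationary phase, apparently through spontaneous induction and lysis. Her strain has only one cloned enzyme gene from that phage, so there is no Stx2a prophage to induce and no reason to measure phage copies. She should report doubling times and final OD relative to the empty-vector control, with the variation among independent cultures.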